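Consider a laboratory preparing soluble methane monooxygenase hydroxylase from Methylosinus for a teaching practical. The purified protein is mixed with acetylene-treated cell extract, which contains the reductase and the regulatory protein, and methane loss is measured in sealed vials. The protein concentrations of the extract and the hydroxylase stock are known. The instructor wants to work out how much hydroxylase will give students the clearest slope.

Start at 0.1 mg of hydroxylase per mg of extract protein, and also test 0.25, 0.5 and 2 times that dose.

To see why, let E hydroxylase sites share fixed amounts B and R of the two partners, binding tightly and independently. Once E exceeds both, the fraction holding both is (B/E)(R/E). Therefore:

rate ∝ E × (B/E) × (R/E) = BR/E.

More enzyme now gives less turnover, and 2.5 times the starting dose might already look inactive. This model is unproven and the ratio comes from a related enzyme, so let the titration decide.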